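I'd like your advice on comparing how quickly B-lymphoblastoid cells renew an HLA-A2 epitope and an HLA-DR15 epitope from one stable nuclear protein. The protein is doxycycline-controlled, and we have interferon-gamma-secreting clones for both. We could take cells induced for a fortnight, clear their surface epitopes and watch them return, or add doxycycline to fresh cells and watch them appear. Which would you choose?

Notice that your second option starts the whole system from empty. A clock started that way counts the time spent building up a supply as well as the time spent delivering it, and it penalises whichever route depends more on stock.

Class II draws slowly on accumulated protein. With a stable nuclear antigen, expect about two days before any CD4 response and a week or more before a plateau. You could badly exaggerate how far DR15 renewal trails A2 renewal.

Choose the first option, which is feasible for both classes. Although class II is considered resistant to brief acid washes, 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, can remove recognition of both, and the cells live to present again. Neutralise with excess complete medium, wash several times, and reculture in doxycycline beside unstripped cells. Fix samples immediately, through the first day and for several days more. Confirm that the cells are viable and that both responses start near zero, then compare the two recovery curves.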